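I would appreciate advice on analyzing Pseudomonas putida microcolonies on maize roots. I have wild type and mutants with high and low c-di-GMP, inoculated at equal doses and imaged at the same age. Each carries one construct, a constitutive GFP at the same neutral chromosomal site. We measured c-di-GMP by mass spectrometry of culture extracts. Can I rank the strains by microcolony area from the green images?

The standard approach is to outline cells using whatever label they carry, which can mislead when that label belongs to a sensor whose expression climbs with c-di-GMP. The most strongly induced strain may then aggregate abnormally. Your strains carry only constitutive GFP, so that cause is absent and you need no additional plants or labels. Go ahead and segment all the green images by one rule, record areas and counts including zeros, and compare strains with each plant as a replicate. Describe the mass spectrometry values as levels in culture.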